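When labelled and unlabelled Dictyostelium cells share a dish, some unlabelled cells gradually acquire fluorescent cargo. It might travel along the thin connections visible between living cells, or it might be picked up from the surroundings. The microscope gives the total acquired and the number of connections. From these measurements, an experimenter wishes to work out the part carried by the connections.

As a simple model, write transfer as T = B + kn, where B is transfer by other routes, n is tube abundance and k is transfer per tube. If a drug changes only tube abundance, multiplying it by f, then:

T(vehicle) − T(drug) = kn(1 − f).

The difference equals the desired kn only when f is zero. Loss of F-actin does not establish that condition. For Dictyostelium in 10 µM latrunculin B, f is around 25, so the model gives a negative answer. These tubes may rely on microtubules, and 5 µM latrunculin A also allows tubes to form.

The treatment that brings f near zero is 50 µM cytochalasin D, so use it for T(drug).

This rests on limited evidence, and n is already tiny without treatment. Test suppression where n is large: count tubes live in latrunculin B with and without cytochalasin D, at matched DMSO. The combination should have none detectable.

Finally, cytochalasin may reduce B by impairing engulfment. The difference is then kn plus that reduction, and should be called cytochalasin-sensitive transfer.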